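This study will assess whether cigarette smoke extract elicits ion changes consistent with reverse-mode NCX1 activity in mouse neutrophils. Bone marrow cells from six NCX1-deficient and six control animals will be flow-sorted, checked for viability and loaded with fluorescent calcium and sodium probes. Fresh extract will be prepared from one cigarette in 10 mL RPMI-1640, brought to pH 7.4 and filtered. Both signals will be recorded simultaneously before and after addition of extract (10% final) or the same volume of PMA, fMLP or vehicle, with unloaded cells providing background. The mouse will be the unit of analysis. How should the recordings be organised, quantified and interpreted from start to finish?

Reverse exchange imports one calcium ion while exporting three sodium ions, usually after sodium entry or depolarisation. Sodium therefore need not fall below baseline, and its change may be hard to resolve against a millimolar background.

Adding liquid could activate mechanosensitive channels, but this would have to produce a transient comparable to the extract response. Equal-volume vehicle delivers the same disturbance, so gentle, consistent addition makes it an unlikely explanation for any excess over vehicle. Smoke extract also fluoresces, potentially enough to mimic a probe response. The unloaded cells account for this when given the same additions and followed over the same time course.

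Recordings should pair genotypes on each day, using rested cells, matched loading times, the same calcium-containing buffer and extract of similar age. Separate aliquots receive each stimulus in balanced order, with roughly two minutes of baseline and ten minutes of response. After correction for spectral spillover and subtraction of time-matched, stimulus-matched background, each trace is normalised to baseline. Resting signals, initial slopes, peaks and areas are then averaged per mouse, and extract-minus-vehicle responses are compared between genotypes, six against six.

A calcium rise that is blunted in deficient cells, with relatively lower sodium in controls, supports reverse-mode NCX1 activity. A preserved early fMLP peak, largely from stores, argues against a general signalling defect, whereas PMA need not raise calcium. A calcium difference alone shows NCX1 dependence without establishing direction, and equal responses indicate no detectable contribution. The design supports these readings as planned.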